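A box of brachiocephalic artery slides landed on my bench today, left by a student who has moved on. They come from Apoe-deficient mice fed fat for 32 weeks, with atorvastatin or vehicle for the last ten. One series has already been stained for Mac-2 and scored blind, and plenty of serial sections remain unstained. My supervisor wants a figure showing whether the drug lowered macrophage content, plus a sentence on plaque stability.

Before plotting anything, I need to think about which cells those scores represent. Mac-2 is galectin-3, and only a subset of plaque macrophages stains for it. In lesions this old it may miss most of them, while a statin tends to shrink the missed share. My vehicle group is probably the more undercounted, which could erase a benefit or make the drug look harmful. Blind scoring cannot repair that.

Here is what I will do with the spare sections.

1. I will stain for CD68 and use it as the measure of total macrophage content. This matters more than anything else here.
2. I will co-stain for galectin-3, add a nuclear counterstain, and count across the entire plaque in three to five sections per mouse.
3. For each mouse, I will calculate f as double-positive cells divided by all CD68-positive cells. It gets its own panel as a measure of phenotype.
4. I will compare f between groups and check that the treated-to-vehicle CD68 ratio is roughly the Mac-2 ratio multiplied by f(vehicle)/f(treated). Areas and counts differ, so this is only a consistency check. I must use my own f, since published estimates rest on small groups and may vary with antibody, threshold and artery.
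5. I will look for overlap between CD68 and smooth muscle actin, because smooth muscle cells can acquire CD68. They can also lose actin, so I cannot establish origin without lineage tracing.
6. I will measure collagen, smooth muscle and necrotic core before writing the sentence on stability.

If f proves high and similar in both groups, the student's scores may be an adequate proxy, though I doubt it at 32 weeks. If the spare sections fail, I will label the figure "Mac-2-positive area" and state that total macrophage content is undetermined.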